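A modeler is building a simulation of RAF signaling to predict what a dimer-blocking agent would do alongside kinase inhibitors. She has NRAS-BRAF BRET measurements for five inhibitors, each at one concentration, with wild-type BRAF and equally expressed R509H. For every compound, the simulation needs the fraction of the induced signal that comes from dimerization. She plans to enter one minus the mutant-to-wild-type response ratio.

That shortcut would credit dimerization with any signal lost through weaker drug binding. To see why, approximate the induced signal as S = Aθ, where A is the response at saturation. Occupancy is θ = D/(D + K), for free drug D and apparent cellular dissociation constant K. Then:

S(mut)/S(WT) = [A(mut)/A(WT)] × [(D + K(WT))/(D + K(mut))].

The model needs the first factor, but the data contain both. R509H can weaken type I binding roughly fivefold while sparing type II binding. At D = K(WT), a fivefold change removes two thirds of the signal even if dimers contribute nothing.

Therefore, measure all five compounds against both purified domains by tracer displacement. Avoid ligand depletion, determine each protein's tracer Kd, and calculate Ki = IC50/(1 + [tracer]/Kd). Use the shifts to extend the cellular titrations. They cannot serve as correction factors, since isolated domains may behave differently from cellular protein.

Compare raw amplitudes at confirmed comparable occupancy, and verify by dimerization BRET that mutant dimers are absent. Wherever either check fails, leave the parameter undetermined.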